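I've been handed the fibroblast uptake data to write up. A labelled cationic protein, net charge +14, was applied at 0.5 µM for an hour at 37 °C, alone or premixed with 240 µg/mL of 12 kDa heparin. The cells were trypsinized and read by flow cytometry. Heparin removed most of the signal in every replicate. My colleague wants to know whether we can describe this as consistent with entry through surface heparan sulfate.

I'll report this as ordinary competition and use the wording my colleague suggests.

The thing that could complicate a heparin control is having more protein than the chains can hold. Long chains can then collect it into big particles, and warm cells may take up several times more, apparently by endocytosis. That boost turns into inhibition in the cold and is missing with short, nonaggregating fragments. Low doses also simply inhibit in some labs, so in that range I'd need a dose series to know the direction.

Are we anywhere near it? Dividing 240 µg/mL by 12 kDa gives 20 µM chains, so we have 0.5/20 = 0.025 proteins per chain. Capacity, estimated from the charges, is 55/14, or about four. A competition control should start at a third of capacity or less, about 1.3, and we are some fiftyfold below that. Even a poor capacity estimate leaves heparin in great excess.

I therefore have no reason to chase aggregates. I'll subtract autofluorescence, divide each heparin value by its matched control, and report the mean reduction with its uncertainty.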